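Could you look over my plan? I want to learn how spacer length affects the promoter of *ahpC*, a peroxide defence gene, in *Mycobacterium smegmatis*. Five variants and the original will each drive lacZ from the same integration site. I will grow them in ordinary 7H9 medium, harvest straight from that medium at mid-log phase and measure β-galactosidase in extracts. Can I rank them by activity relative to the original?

Yes, rank them by activity. This reporter gives trouble when *M. smegmatis* is treated with cumene hydroperoxide, because the enzyme then understates the mRNA response. A derepressed, highly active version even loses a little activity while its transcript creeps upward. Measuring induction by an oxidant therefore calls for mRNA, unless the enzyme withstands the agent in an extract and follows the transcript in cells.

Your cultures go from ordinary medium to harvest without meeting an added oxidant. Whatever produces that shortfall, the treatment that brings it about is missing.

1. Grow at least three independent cultures of each construct and of a promoterless control, harvesting at matched density.
2. Measure initial reaction rates, diluting strong extracts into the linear range.
3. Express each rate per milligram of protein and subtract the promoterless background.
4. Divide each variant's mean by that of the original promoter, and show the replicate scatter.

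Go ahead with the enzyme assay alone and report those ratios as relative promoter strengths.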